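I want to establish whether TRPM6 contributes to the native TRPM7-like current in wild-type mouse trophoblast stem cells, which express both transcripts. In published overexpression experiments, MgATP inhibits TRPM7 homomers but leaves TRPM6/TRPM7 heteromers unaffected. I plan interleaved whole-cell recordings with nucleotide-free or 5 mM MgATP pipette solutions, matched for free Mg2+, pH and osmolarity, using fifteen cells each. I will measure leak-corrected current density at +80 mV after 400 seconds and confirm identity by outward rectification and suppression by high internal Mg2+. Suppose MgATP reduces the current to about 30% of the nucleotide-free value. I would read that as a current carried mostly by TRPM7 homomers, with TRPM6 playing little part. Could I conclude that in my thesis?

The inference requires that the recorded current is TRPM7-like, that the reduction is due to MgATP, that native channels respond as overexpressed ones do, and that a small residual implies a small role for TRPM6.

The design supports the first two. Rectification and Mg2+ suppression identify the channel family, matched free Mg2+ removes the obvious confound, and interleaving controls for drift.

The third requirement is borrowed from another system. Subunit ratios, kinase activity and regulatory partners may differ in trophoblast stem cells, so native heteromers could be partly inhibited. Nothing in these recordings tests that, because no cell lacks TRPM6.

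The fourth can be examined by granting the overexpression result in full. Let f be the heteromeric share of the nucleotide-free current and r the fraction of homomeric current surviving MgATP. Then f + (1 − f)r = 0.30, which is one equation with two unknowns. If r is 0.30, heteromers contribute nothing. If r is near zero, they carry 30% of the nucleotide-free current and almost all the current remaining in MgATP. Since intact cells contain millimolar MgATP, TRPM6 could then dominate under the more physiological condition. If native heteromers are partly sensitive, their share could be larger still.

The same result therefore fits both a negligible and a major role for TRPM6, and recording more wild-type cells cannot separate them. Removing TRPM6 can, since a contribution should appear as a smaller current, deeper inhibition by MgATP, or both.

The proposed conclusion should not go into the thesis on these data, which would show only that the native current is about 70% inhibited by 5 mM MgATP. To establish the contribution of TRPM6, run the same two pipette solutions in TRPM6-knockout cells alongside matched wild-type cells.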